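Calcium still surges in stimulated cells that overexpress an "uncoupled" β2 adrenergic receptor, even though little of it reaches the surface. The signalling pathway probably amplifies that small supply until a badly impaired receptor looks fairly healthy.

Mollusc blood proteins treated with periodate to wreck their sugars can still attract a galactose-binding receptor, sometimes more strongly than before. Resistant inner sugars are possibly being exposed, so continued binding doesn't show that sugars are irrelevant. Both interventions are partial, although their descriptions sound absolute.

**Exercise.**

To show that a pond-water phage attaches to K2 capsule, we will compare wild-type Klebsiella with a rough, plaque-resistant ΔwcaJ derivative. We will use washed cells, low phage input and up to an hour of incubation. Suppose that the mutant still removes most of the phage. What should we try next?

**Solution.** The deletion may be another partial intervention, with leftover sugar supplying sites and a long incubation magnifying their effect. Dropping the capsule hypothesis now could discard the right answer.

Despite roughness and resistance, ΔwcaJ can retain long polysaccharide chains and adsorb most phage in an hour, when similar mutants bind scarcely any. The chains are only a likely explanation, and other groups' findings are mixed, so examine these cells.

Add a different transferase mutant and a spontaneous rough isolate. Compare adsorption at 10 and 60 minutes at equal densities, and stain extracts from about 10⁹ CFU with alcian blue after 12% SDS-PAGE. If only the binders retain large polymer, test its identity with a K2-specific depolymerase.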